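Read hastily, the far-red fluorescence of a frozen leaf seems to belong entirely to photosystem I. In fact, photosystem II has a long emission tail beneath that band. Counting this light as photosystem I exaggerates the energy passing between the two.

In flow cytometry, the inhibitor trans-Ned 19 adds its own fluorescence to the green reporter channel. Negative cells then score as positive, reproducibly and more often at higher doses. Both measurements assign two sources of light to one, and repetition preserves the mistake.

**Exercise**

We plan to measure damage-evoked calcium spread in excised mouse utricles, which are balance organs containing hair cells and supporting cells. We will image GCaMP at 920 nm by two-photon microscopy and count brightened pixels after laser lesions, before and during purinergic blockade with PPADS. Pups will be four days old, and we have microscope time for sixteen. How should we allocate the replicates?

**Solution**

A pixel count accepts light of any origin, so any second source that varies is counted with the target. GCaMP is the intended emitter, like photosystem I or the reporter. The utricle itself could supply the equivalent of the tail or the fluorescent drug. Sixteen GCaMP animals might then give a precise overestimate of calcium spread.

There is a specific reason for suspicion. Damaged cochlear epithelium can brighten without indicator, probably as supporting cells shrink. That signal lasts about a minute and is reduced by PPADS, so timing and pharmacology cannot certify calcium. Whether utricles do this needs testing.

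Give several slots, perhaps six, to indicator-negative littermates, since one animal could miss an intermittent signal. Match region, depth, power, gain and lesion size. In both genotypes, test PPADS within each organ at a fresh site, and use drug-free pairs to control for order. A calcium response should follow expressing cells, with an absolute rise and a drug-induced reduction that both exceed those in negative tissue.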